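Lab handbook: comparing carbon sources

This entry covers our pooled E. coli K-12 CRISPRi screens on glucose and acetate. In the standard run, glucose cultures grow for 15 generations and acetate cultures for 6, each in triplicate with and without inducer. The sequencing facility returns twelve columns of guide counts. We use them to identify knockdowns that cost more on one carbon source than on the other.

1. Plot glucose against acetate log2 fold changes. Continue unless the trend is straight with slope 2.5, since nonproportional depletion makes per-generation scores misleading.
2. Estimate strain doublings for alignment: n = m + log2((x + 0.5)/b). Here m is generations, and x and b are induced and mean uninduced counts per million.
3. Apply cyclic LOESS across all induced samples, giving n*, to remove the shared distortion.
4. Calculate b × 2^(n* − m), restore read totals and round, because DESeq2 needs counts.
5. Replot, then test condition-by-exposure interactions. To avoid correcting twice, code exposure as induced/uninduced if the slope is near one. Use generations if it is near 2.5.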